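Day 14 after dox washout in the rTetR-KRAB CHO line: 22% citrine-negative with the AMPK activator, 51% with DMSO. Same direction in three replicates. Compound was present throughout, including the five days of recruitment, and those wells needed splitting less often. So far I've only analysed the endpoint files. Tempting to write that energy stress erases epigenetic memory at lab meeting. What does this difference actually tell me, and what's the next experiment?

It shows that the compound reproducibly leaves fewer cells silent at day 14, but not that it erases memory. It was present during recruitment, so those cells may never have been silenced as well. Slower division alone would tend to preserve silencing, although selective growth or survival could skew the fractions.

First, analyse any files from the day of washout. Similar starting silencing followed by faster loss would support a maintenance effect.

Next, recruit without compound, split at washout into activator and DMSO, and sample every two or three days with cell counts. Add recruitment-only and no-dox treatment arms. Compare the fraction remaining silent per day and per doubling, and confirm with a second activator or AMPK knockdown.

For lab meeting, say "AMPK activator reduces the day 14 silent fraction."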